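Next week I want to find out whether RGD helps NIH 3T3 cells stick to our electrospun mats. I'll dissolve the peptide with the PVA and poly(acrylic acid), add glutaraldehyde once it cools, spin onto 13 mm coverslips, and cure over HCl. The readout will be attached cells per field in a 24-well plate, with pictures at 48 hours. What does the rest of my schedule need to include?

The cure takes care of the fibers dissolving, but I also need the RGD to stay in them. If I leave the coverslips in water, it will seep out over a day, and I'll see clumps and bare patches on mats that look fine. Loading extra peptide won't solve that.

The essential booking is therefore an overnight slot: 12 hours in 1 M NaOH at room temperature, before any other soak. That keeps the peptide in. I shouldn't write "coupled" in my methods, because the way it is held is unknown. Next morning I'll keep changing the medium until its pH stops drifting from normal.

What would convince me? I need water-soaked RGD mats to show what the soak contributes, and NaOH-treated plain mats to catch a simple surface effect. Water-soaked plain mats complete the set, all washed to matching pH. Loosely settled cells could mask any difference, so at four hours I'll shake the counting plate at 50 rpm for 10 minutes. I'm looking for a gain confined to RGD plus NaOH. I'll spin enough for all four groups on Monday.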